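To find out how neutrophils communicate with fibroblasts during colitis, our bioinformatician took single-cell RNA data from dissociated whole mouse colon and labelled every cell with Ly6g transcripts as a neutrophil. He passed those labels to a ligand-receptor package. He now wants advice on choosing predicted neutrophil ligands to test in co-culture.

Redo the labels before choosing ligands, because your sender population may be largely epithelial. Even healthy distal colonocytes express Ly6g strongly, although proximal ones show little or none, and dissociation recovers neutrophils poorly. Select neutrophils by Csf3r and Cxcr2 expression together with the absence of Epcam and Krt8. Do not automatically discard cells carrying both Ly6g and Epcam as doublets, since that combination is expected in distal colonocytes. Check that any healthy samples contain almost no neutrophils, then rerun the interaction analysis and draw your shortlist from that.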